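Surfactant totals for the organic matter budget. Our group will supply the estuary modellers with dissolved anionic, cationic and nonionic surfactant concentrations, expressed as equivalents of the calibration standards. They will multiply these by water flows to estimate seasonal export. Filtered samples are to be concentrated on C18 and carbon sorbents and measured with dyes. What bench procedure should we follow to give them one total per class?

1. Record the sample volume and run procedural blanks for both cartridges. Each extract brings its own background, which a sum could otherwise count twice.
2. Collect and dry the two eluates separately. Merging them before drying looks like the natural way to obtain a total, but in some estuarine water it lowers all three class readings and can erase the cationic signal. Any such shortfall here would carry straight into the export estimate.
3. Redissolve each residue in about 4 mL of water. This provides enough for all the assays.
4. Test each extract for anionics (1.1 mL), cationics (1.1 mL) and nonionics (1.5 mL). The sorbents favour different classes, but neither can be assumed to hold all of one.
5. Multiply each blank-corrected concentration by its extract volume, add the pair and divide by the sample volume. This gives the class total in the original water.
6. Label cationics as lower bounds where anionics occur, and note that cationics can inflate nonionic readings. Separate drying leaves interference within each extract.
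7. Send the modellers the summed totals with those labels, and exclude pooled results unless pooling has been validated for this water and range.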